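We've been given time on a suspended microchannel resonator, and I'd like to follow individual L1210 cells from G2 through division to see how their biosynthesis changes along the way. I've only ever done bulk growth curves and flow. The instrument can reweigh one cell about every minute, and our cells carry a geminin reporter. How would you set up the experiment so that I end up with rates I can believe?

I'd follow unsynchronised cells one at a time, align them on geminin loss, and measure your noise floor first. Use log-phase cultures and conditioned medium at 37 °C with 5% CO2. Pick large, geminin-bright cells and record for about three hours before division, aiming for 20 or more across at least three cultures.

Calibrate daily with polystyrene beads, then shuttle a fixed cell for an hour. Its slopes show what zero growth looks like. With 0.1 pg noise, a ten-minute fit is uncertain by about 0.7 pg/h, against growth of a few pg/h, so use 20 to 30 minute windows for individuals and average aligned cells for finer detail. Divide rates by mass, and fix windows and exclusions beforehand.

Geminin falls at the metaphase to anaphase transition but doesn't mark mitotic entry, so estimate that by imaging parallel cultures. Keep illumination low, and check that trapped cells grow at about the bulk rate, typically doubling in 10 to 12 hours. Treat abrupt anaphase steps cautiously, because elongation can bias the mass reading.

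Buoyant mass reports net accumulation, meaning uptake minus loss. To attribute changes to protein synthesis, run a ten-minute O-propargyl-puromycin (OPP) pulse by flow, separating G2 from mitosis with DNA and phospho-histone H3 staining and using cycloheximide as the negative control.

An early mitotic rise can come from swelling, possibly through ion uptake, even if OPP rises too. If you see one, repeat with 10 µM EIPA, a sodium/proton exchange inhibitor, from one to four hours before mitosis. The inhibited rate better reflects biosynthesis, provided volume measurements show swelling is suppressed and G2 growth and OPP are unchanged.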